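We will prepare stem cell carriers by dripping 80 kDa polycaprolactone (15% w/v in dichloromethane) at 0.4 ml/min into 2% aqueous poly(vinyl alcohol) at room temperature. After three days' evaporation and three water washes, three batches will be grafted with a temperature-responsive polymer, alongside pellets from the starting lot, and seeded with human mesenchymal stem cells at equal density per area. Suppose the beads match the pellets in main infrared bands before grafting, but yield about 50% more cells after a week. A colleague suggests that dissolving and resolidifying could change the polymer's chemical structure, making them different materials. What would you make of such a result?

Let's ask what could actually react. Dichloromethane dissolves polycaprolactone without breaking bonds, and ester hydrolysis in near-neutral water at room temperature takes months to years. Three days should do very little. Infrared would miss modest chain shortening, but we have no good reason to expect any, and the matching bands agree with an unchanged backbone.

Now let's draw the surface that a cell meets. Our droplets start as mostly solvent, so they can dry into rough or porous beads, whereas pellets are dense and fairly smooth. If we calculated area from diameter, we may have given the beads more real area, and 50% more is quite feasible. Some poly(vinyl alcohol) also usually survives water washes without showing in the main bands. It tends to discourage attachment, so it is a weaker explanation, although it could alter grafting.

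We should therefore read this as the same polymer in a physical form that yields more cells, most likely through surface texture, accessible area or resulting differences in grafting. The result gives no reason to infer a changed chemical structure. Electron microscopy, a measure of graft density and day-one attachment counts would help us identify the source of the advantage.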